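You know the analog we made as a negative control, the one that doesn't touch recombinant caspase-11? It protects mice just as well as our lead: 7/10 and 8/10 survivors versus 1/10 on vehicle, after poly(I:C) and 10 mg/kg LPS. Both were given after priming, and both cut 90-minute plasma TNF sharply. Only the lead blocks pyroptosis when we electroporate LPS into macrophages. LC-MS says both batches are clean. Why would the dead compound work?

My best bet is that both compounds share a second activity that dampens TLR4 signaling or TNF production. TNF at 90 minutes is driven by TLR4 and is largely independent of caspase-11, and at 10 mg/kg LPS death can still require TLR4 despite poly(I:C) priming. Your lead does block pyroptosis in cells, but this experiment can't credit its protection to that, and 7/10 versus 8/10 is no measurable difference.

Less likely, the scaffold lowers TNF indirectly in the animal, through a corticosterone response or altered LPS absorption, especially if both go into the peritoneum. Conversion of the analog to an active metabolite comes last, since it wouldn't explain the TNF.

The quickest test is to titrate both compounds on Casp11 knockout macrophages, covering your unbound plasma concentrations. Add 10 to 100 ng/mL extracellular LPS and measure TNF, IL-6 and viability at four hours, with Pam3CSK4 in parallel. Losing only the LPS response points to LPS binding or the TLR4 complex, while losing both points to shared signaling or cytokine production. If TNF alone falls, look at its synthesis or shedding. If the cells respond normally, dose by a separate route and measure plasma LPS and corticosterone, then look for metabolites.

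In mice, give vehicle, lead or analog to Casp11 knockouts and measure 90-minute TNF, with about five per group. Suppression there establishes an off-target effect. Then test for on-target protection in poly(I:C)-primed Tlr4 knockouts. The LPS dose they need may vary with colony and lot, so pilot around 25 mg/kg in PBS for the lowest that reliably brings them to endpoint while Casp11 knockouts keep an advantage. Follow beyond 48 hours, since Tlr4 knockouts succumb later, and size groups for only about a quarter being rescued. If the lead works through caspase-11, it should protect and reduce tissue gasdermin D cleavage while the analog fails. Blot for caspase-11 too, since reduced expression can mimic inhibition.

If both still protect, hold off on survival studies until you have compounds that separate the activities. Either way, add the macrophage TNF assay as a counterscreen for the series, and choose a negative control that is inactive in both assays.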